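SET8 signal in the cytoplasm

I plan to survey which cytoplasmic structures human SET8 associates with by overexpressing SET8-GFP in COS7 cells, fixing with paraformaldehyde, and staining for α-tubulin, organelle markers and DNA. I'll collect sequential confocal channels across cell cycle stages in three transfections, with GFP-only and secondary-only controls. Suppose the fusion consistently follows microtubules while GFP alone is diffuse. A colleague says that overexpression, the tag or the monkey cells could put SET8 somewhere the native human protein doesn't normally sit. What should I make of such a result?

The colleague's three possibilities differ in weight. For the host cells to be responsible, monkey microtubules would have to offer a binding site that human ones lack. Tubulins and their main partners are very highly conserved among primates, so this is unlikely, and the flat cytoplasm of COS7 cells makes them well suited to resolving filaments.

For the tag to be responsible, GFP would have to supply the binding or substantially alter SET8. Diffuse GFP alone argues directly against the first. A fusion can mask a targeting signal or strengthen weak binding through dimerisation, but creating a consistent microtubule pattern from nothing is much less likely. Sequential acquisition and the GFP-only cells also make bleed-through from the tubulin stain a poor explanation.

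Overexpression deserves the most weight. Native SET8 is scarce, largely nuclear and degraded during S phase, so excess protein could enlarge the cytoplasmic pool and occupy weak sites. This could considerably exaggerate the fraction on microtubules. However, abundance alone does not make a protein follow filaments, since that still requires affinity for them or for something they carry. A purely overload-driven pattern would be expected mainly in the brightest cells, perhaps with aggregates or thick bundles. Consistent labelling of a normal network, particularly in dim cells, would weigh against that, and the planned images already allow the comparison.

The result should be taken as good evidence that expressed SET8 associates with microtubules through its SET8 portion, making them the leading cytoplasmic candidate from the survey. The colleague's point limits how far the claim extends without undoing the observation. It does not yet establish direct binding or how much native SET8 sits there. The natural follow-up is to examine endogenous SET8 in human cells, using a knockdown-validated antibody or a knock-in tag, together with co-immunoprecipitation or microtubule co-sedimentation.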